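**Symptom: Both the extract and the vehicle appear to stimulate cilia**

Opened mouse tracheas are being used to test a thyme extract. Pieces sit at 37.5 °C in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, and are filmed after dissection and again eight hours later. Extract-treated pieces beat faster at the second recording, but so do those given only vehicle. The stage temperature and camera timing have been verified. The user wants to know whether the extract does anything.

**Likely cause.** Mouse tracheal cilia normally accelerate in this solution, by a third or so over a long session. Nobody knows why. A before-and-after comparison wrongly credits that gain to whatever was added.

**Remedy.** Divide each extract reading by the eight-hour vehicle reading from the same animal, and assess those ratios across mice. Only a consistent departure from 1 points to an effect of the extract.

**What to leave alone.** Keep the glucose. With the two salts, it is enough to maintain beating for up to twelve hours, and removing it swaps the rise for a decline. Moving to serum-supplemented medium will not abolish the rise either. Missing calcium, magnesium and buffer do not prevent sustained beating, although effects that rely on extracellular calcium or controlled pH need the relevant addition.

**Confirmation.** Little evidence exists for this bath, and it concerns frequency alone. Follow untreated pieces for all eight hours in both your solution and L-15 with 10% fetal bovine serum. Check pH, viability, beating-cell counts and bead movement, because fast survivors can disguise a damaged surface.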